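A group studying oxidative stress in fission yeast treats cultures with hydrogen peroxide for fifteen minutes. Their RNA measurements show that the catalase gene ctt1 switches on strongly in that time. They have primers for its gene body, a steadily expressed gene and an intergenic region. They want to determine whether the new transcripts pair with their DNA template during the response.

The standard choice, S9.6 immunoprecipitation of purified DNA (DRIP), counts only hybrids that outlast extraction and digestion. Write its signal roughly as H × s + b, where H is the hybrid level in cells, s the surviving fraction and b the background.

If s approaches zero, even abundant hybrids read as background. A positive at the steady gene establishes survival there, but leaves s at ctt1 unknown. Poor survival is the probable reason DRIP can miss abrupt induction.

It follows that capture should precede extraction. Express tagged RNase H1, which binds hybrids, and fix with 1% formaldehyde for ten minutes at culture temperature, before centrifuging. Quench, lyse, sonicate, reserve 2% as input and immunoprecipitate the tag. Reverse the crosslinks and run qPCR. This is R-ChIP.

Since each cycle roughly doubles the product, percent input ≈ 2 × 2^(Ct_input − Ct_IP). Heavy transcription also raises ChIP background, so treated ctt1 must exceed its treated empty-vector counterpart, as well as untreated and intergenic values.

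Binding reports hybrids indirectly, and support from budding yeast is narrow. Check the advantage in this species by running DRIP alongside.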